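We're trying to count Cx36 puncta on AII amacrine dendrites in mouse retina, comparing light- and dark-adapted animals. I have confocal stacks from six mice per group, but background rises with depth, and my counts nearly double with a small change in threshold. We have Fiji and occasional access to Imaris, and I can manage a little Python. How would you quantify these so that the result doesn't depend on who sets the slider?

I'd detect puncta in 3D by local contrast, using one scripted rule fixed before unblinding. Counts that double suggest your threshold sits close to the noise.

First, segment dendrites from an independent AII marker and analyse the same sublayer and depth range throughout. Without a marker, report inner plexiform layer puncta, since other cells also express Cx36. In Fiji, apply a 3D difference of Gaussians, starting with lateral sigmas near 0.15 and 0.3 µm and axial values two to three times larger. For each slice, subtract the filtered tissue's median and divide by its noise (1.48 times the median absolute deviation). Then count 3D maxima inside the mask, starting at four to five noise units.

Calibrate that cutoff against about ten crops marked by two blinded people, spanning both groups and all depths, and check it on sections without primary antibody. Freeze it and batch process. Exclude depths where detection fails, because normalisation cannot recover lost signal. Imaris Spots with background subtraction is a good cross-check.

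Report puncta per dendritic volume, with one value per mouse, and show that the conclusion survives moving the cutoff 20% either way. Measure punctum intensity too, as brighter puncta can masquerade as more numerous ones. Adaptation can change coupling through Cx36 phosphorylation, so equal counts would be plausible.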